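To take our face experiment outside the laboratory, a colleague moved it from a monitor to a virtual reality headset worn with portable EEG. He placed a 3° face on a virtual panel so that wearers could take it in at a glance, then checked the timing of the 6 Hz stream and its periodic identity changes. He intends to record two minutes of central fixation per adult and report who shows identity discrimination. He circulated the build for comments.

Scale the face to at least about 6.7° in the wearer's view, and move the fixation marker just below the nasion, where the nose meets the forehead. On the virtual panel, face height should be about 0.117 times viewing distance. Individual detection gains little beyond that.

Visual angle matters in a headset just as on a monitor. A 3° face evokes such a weak identity response that his central marker could miss about half of wearers. Given two minutes at each of five positions, only about one in seven would pass them all. Differences between positions do not evidently vanish, either. Correct timing and a strong 6 Hz response would reveal none of this.

Even after enlargement, he should allow for roughly 15% missing significance and retest those people on the eyes, nose or mouth before judging them. The marker advice is less certain than the size advice, and headset optics and portable electrodes may shift the rates. A pilot with repeated recordings at several markers would check both.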